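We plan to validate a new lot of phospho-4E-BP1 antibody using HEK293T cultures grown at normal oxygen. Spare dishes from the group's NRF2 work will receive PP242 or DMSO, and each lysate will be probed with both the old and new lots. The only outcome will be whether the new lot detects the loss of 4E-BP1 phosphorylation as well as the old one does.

PP242 needs companion treatments when it is used to argue that NRF2 induction requires mTOR. It blocks drug-induced NRF2 accumulation in this line, whereas Torin1, rapamycin, and serum and amino acid deprivation leave the response in place. Labs' findings on this are mixed, so anyone making that argument should compare the treatments in their own cells.

Our sole endpoint is 4E-BP1 phosphorylation, and we will draw no conclusion about NRF2. PP242 reliably lowers this signal, making it a sufficient positive control whatever else it may do.

We will prepare three independent pairs of treated and vehicle lysates with phosphatase inhibitors. Equal amounts will be run on duplicate blots, one per antibody lot, and imaged within the linear range. Phospho-4E-BP1 will be normalized to total 4E-BP1, and fractional loss calculated as 1 − (PP242 ratio ÷ vehicle ratio).

We will accept the new lot if it gives clear bands of the expected size in vehicle lanes and a fractional loss matching the old lot within our preset tolerance.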